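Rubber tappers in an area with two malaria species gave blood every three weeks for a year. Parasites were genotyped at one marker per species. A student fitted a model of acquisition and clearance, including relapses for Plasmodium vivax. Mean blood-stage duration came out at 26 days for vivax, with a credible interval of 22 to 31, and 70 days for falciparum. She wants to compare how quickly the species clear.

These records arise as parasites persist, escape detection and, in vivax, return from the liver, often bearing the same allele.

**1. Is the vivax estimate equally likely to be high or low?**

No, it is probably low. Persistence and repeated relapse look alike at one marker, and the model tends to divide long infections into short ones. That also shortens the estimated time to relapse.

**2. Can she conclude that vivax clears faster?**

These numbers alone do not show that. She should present 26 days as a probable lower bound on mean detectable duration, and the truth could far exceed 31. Falciparum duration is generally recovered, unless detectability or the Weibull shape is low.

**3. How can she learn which durations remain plausible?**

She should simulate her design for each species, varying duration, shape, detectability and vivax relapse rate, then refit with unchanged priors and plot estimates against truth. If a true mean of 100 days also yields about 26, she cannot exclude 100. The bias is not guaranteed for every model, so this check matters.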